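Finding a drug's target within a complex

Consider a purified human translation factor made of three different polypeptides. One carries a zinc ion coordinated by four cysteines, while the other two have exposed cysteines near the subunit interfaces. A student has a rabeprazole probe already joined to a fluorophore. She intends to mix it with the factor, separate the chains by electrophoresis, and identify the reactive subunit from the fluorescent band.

The exposed cysteines are well placed to attack the probe's disulfide linkage, erasing or misplacing the signal before a quench is added. They must be capped in advance. Treat the reductant-free factor with 20 mM N-ethylmaleimide for 10 minutes at room temperature. Without removing it, add probe to 1 µM, and after 2.5 minutes add non-reducing sample buffer. Coordinated cysteines mostly withstand alkylation yet still capture probe. Experience with this procedure is limited, so compare 0, 1, 10 and 50 mM blocker and prefer the lowest that labels cleanly.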